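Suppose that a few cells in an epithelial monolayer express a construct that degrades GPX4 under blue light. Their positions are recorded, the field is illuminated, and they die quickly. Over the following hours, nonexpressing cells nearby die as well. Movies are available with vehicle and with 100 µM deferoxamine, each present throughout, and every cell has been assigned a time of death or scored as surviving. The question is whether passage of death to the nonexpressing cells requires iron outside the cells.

Begin with how the deaths arise. A triggered cell loses GPX4 and dies, probably using its internal iron. A neighbor dies only if that first event occurs and the damage then spreads. Ignoring background death, we can write:

P(neighbor dies) = P(triggered cell dies) × P(spread, given that death).

Deferoxamine acts mainly outside cells. It can thus leave the first factor unchanged even when that step needs iron, and even after hours of preincubation. A question about the first factor would require a permeable chelator, such as 100 µM 2,2′-bipyridyl.

Here the question concerns the second factor and extracellular iron, which deferoxamine reaches directly. The usual comparison with vehicle is therefore the right one, and it proceeds as follows.

1. Classify cells from the positions recorded before illumination.
2. Select nonexpressing cells within a fixed distance of a triggered cell that died, using the same distance in both conditions. This isolates the second factor.
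3. At each time t, calculate D(t) = 100 × dead neighbors ÷ neighbors initially present. Exclude triggered cells, whose deaths would dilute any protection.
4. Find the area under D(t) by multiplying each frame interval by the mean of its two endpoint values and summing over a common time window.
5. Compare these areas between deferoxamine and vehicle across independent replicates.
6. Confirm that GPX4 loss and the timing of triggered deaths are similar in both conditions. Measure background death with unlit chelator wells and an illuminated construct lacking the degron.

A smaller area under deferoxamine, with initiation intact, supports a need for extracellular iron in spread. That location is inferred from the drug's poor permeability. The underlying evidence is limited and laboratories have not all seen the same pattern, so check in your own movies that triggered cells still die while their neighbors survive.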